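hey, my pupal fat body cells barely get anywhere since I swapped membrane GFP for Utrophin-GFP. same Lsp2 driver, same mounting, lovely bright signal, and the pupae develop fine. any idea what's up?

Most likely it's the Utrophin-GFP itself. It stabilises F-actin, which probably hinders the contractile waves that propel these cells. Look for a dense, static meshwork, thick bundles and internal rings. That lovely bright signal fits, and pupae can develop fine with sluggish fat body cells.

I'd go back to membrane GFP or nuclear mCherry for speed. If you need actin, use Lifeact-GFP, which has little apparent effect on speed with Lsp2, but check your line against nuclear mCherry alone. Skip GMA-GFP, which can alter speed here even when the actin looks normal. To keep Utrophin, try one copy or a weaker insertion.

To confirm, image both genotypes side by side at the same age and laser settings, and see whether the brightest Utrophin cells are slowest. Track nuclei if you can, since shifting actin signal skews centroids. If both are slow, check staging, temperature and light dose. If even dim Utrophin cells stall, switch probes or outcross the stock.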